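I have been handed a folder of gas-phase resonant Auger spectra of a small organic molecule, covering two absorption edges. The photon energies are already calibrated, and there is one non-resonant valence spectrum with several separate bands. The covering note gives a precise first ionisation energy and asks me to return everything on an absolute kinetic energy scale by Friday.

Since I know hν, I need just one feature of known binding energy in each spectrum. The first band's origin is tempting because I have such a good number for it. But will I recognise it on resonance? The nuclei move while the core hole exists, and intensity shifts among vibrational levels, possibly into new modes. Borrowed spacings or an aligned leading edge could land me on an excited level. My binding energies would be too low by perhaps a few tenths of an eV, and by different amounts in different files.

What I really need is the band whose envelope survives best, so that is where my time should go.

First, I will use the supplied value, after confirming that it is adiabatic, to calibrate the non-resonant spectrum on its origin.

Second, I will match resolutions and compare every isolated one-hole band with its direct form at each photon energy, leaving height and offset adjustable.

Third, I will pick the least altered band with a recognisable peak. I must do this for both edges, as a band can fade when its orbital barely reaches the excited atom. There is too little evidence to assume that the second band is best. If the origin stays unmistakable, I can keep it.

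Fourth, I will read BE_ref at the chosen peak in the direct spectrum. A maximum has to be paired with the same maximum, since the band's adiabatic energy may lie elsewhere.

Fifth, I will measure that peak's KE_ref in each file and add Δ = (hν − BE_ref) − KE_ref to the full axis.

Before sending anything, I will plot Δ against photon energy for files sharing analyser settings. If it rises and falls with absorption, my reference is probably shifting. I will also look for signal below the adiabatic threshold that broadening and hot bands cannot explain. My uncertainty must include BE_ref's precision and residual distortion.

If no band holds its shape, I will ask for calibrant gas or off-resonance scans taken with identical settings.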